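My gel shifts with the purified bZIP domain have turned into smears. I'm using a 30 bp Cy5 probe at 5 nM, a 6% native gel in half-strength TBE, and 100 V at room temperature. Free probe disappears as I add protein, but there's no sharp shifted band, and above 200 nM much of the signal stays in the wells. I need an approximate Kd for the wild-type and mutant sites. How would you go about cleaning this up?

My best bet is that the complex is dissociating during the run, with aggregation or nonspecific binding causing the well signal above 200 nM. I'd start by running colder and shorter. Pre-run the gel for 30 minutes at 4 °C in chilled buffer, load with the current on, and run for only 30 to 45 minutes. If it still smears, try quarter-strength TBE and 2.5 to 5% glycerol in the gel.

For binding, try 20 mM HEPES at pH 7.5, 75 mM KCl, 1 mM DTT, 5% glycerol, 0.1 mg/mL BSA and 0.05% NP-40 for 30 minutes. Use fresh DTT, since many bZIPs have an oxidation-sensitive cysteine in the basic region. Spin the protein hard for ten minutes, dilute it in this buffer, and leave out tracking dyes.

To separate the causes, run about 50 and 300 nM protein with 0, 2 and 10 ng/µL poly(dI-dC) on one cold gel. Sharpening without competitor points to dissociation or the old buffer, while wells that clear only with competitor point to nonspecific binding. If they stay full, suspect aggregated protein and clean it up by size exclusion. An A260/A280 well above 0.7 can flag carried-over nucleic acid, which a high-salt heparin step removes, though the ratio is unreliable if your domain has few aromatic residues.

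For the Kd, run about twelve twofold dilutions from 500 nM, plus a no-protein lane, treating both probes identically. Drop the probe to 0.5 to 1 nM if your scanner allows, and use the quadratic binding equation if the Kd is near the probe concentration. Quantify loss of free probe, which tolerates smearing, and exclude lanes with well signal. Report an apparent Kd, since dimerisation and competitor both affect it, and give a lower limit if the mutant never approaches saturation.

If the gels remain poor, switch to fluorescence anisotropy, ideally with a fluorescein-labelled probe, which measures binding in solution.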